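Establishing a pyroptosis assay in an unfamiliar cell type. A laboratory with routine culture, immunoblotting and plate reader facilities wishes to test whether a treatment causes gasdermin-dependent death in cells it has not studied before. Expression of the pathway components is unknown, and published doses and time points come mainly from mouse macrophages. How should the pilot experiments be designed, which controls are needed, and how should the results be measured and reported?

First immunoblot for GSDMD, GSDME, caspases-1, -3 and -4 (-11 in mouse), ASC and NLRP3, with and without priming, alongside THP-1 cells or macrophages. Many cell types lack components, so macrophage conditions may not transfer.

Next, test five threefold doses over 1–24 hours, following propidium iodide uptake and measuring endpoint LDH release. Include vehicle, cell-free treatment and detergent lysis controls, plus LPS/nigericin-treated macrophages. At responsive conditions, look for ballooning and blot attached and floating cells together for gasdermin fragments.

Cleavage alone does not establish dependence. That requires reduced or delayed death after gasdermin knockout or knockdown, ideally with rescue. Protection by VX-765 or Z-VAD-FMK (about 20 µM) is only supporting evidence.

Report background-corrected death as a percentage of complete lysis, showing at least three independent experiments and uncropped blots.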